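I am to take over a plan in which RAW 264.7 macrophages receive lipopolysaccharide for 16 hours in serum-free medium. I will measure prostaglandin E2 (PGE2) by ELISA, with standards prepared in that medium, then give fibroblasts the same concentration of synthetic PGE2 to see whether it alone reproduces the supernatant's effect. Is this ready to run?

Interference from the medium is the obvious worry, but the standards will share that medium. What bothers me more is turning a binding signal straight into a dose of one compound. When a total has contributors that the blank lacks, the component it is named after gets the credit for them all.

Exercise physiologists meet this when they score retained fluid as drink minus urine. Water lost in stool counts as retained, which flatters a poorly absorbed drink.

My uncounted contributors would be PGD2, thromboxane and other cyclooxygenase products, which activated cells release and fresh medium lacks. If the antibody sees them, I will add more PGE2 than the macrophages ever made, and might declare it sufficient when the real amount is not. Linear dilution and good spike recovery would not exclude that.

So the plan needs a change. PGE2 ELISAs can substantially exceed mass spectrometry values in such supernatants, probably through cross-reactivity, though reports are mixed and I must check our kit. I'll snap-freeze paired aliquots and have one measured by liquid chromatography with tandem mass spectrometry, spiked before extraction with 2–3 ng of deuterated PGE2-d4 per mL. That value will set the dose. If I can't get instrument time, I'll titrate down from the ELISA figure in threefold steps over a hundredfold range, without claiming a matched dose.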